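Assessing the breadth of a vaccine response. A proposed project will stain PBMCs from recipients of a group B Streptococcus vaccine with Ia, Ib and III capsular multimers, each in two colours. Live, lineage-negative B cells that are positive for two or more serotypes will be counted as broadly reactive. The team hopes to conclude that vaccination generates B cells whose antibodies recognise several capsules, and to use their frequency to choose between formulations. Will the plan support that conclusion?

Multi-serotype events arise whenever a cell holds several probes, whether or not its B cell receptor is involved. With these multimers, human PBMCs show a substantial population of them despite lineage gating and dual labelling. Siglecs, especially Siglec-9, account for part of it, probably by binding sialic acid on the capsules. The plan therefore cannot establish antibody breadth as it stands.

1. Divide one sample into three portions after Fc blocking and surface staining. Using the same cells removes donor differences from the comparison.

2. Leave one unblocked, give one 10 µg/mL isotype control, and give one 10 µg/mL anti-Siglec-9 in FACS buffer. The isotype reveals effects of merely adding antibody.

3. Stain all three with multimers at 2.5 µg/mL for 30 minutes on ice, so that only the pretreatment differs.

4. Count as serotype-specific only cells with exactly one serotype's two colours. Record multi-serotype cells separately, without calling them broadly reactive, because their staining doesn't identify the receptor.

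5. Compare the multi-serotype counts. A decrease confined to anti-Siglec-9 supports Siglec-9 involvement. An equal decrease with isotype suggests a non-specific antibody effect. No decrease could reflect other Siglecs, another source or a failed block.

6. Compare the single-serotype counts. The gate already excludes multi-serotype cells, so these may stay level, which would mean that blocking adds little to this readout.

7. Test the cells that survive blocking before claiming breadth. They might use other receptors, or recognise a contaminant or epitope common to the preparations. Sort them, express their antibodies and test binding to independently prepared capsules, including pre-vaccination samples to assess what the vaccine added.

8. Repeat the three-way comparison with each new polysaccharide preparation, since its behaviour may differ.

Compare the formulations on blocked, exact-pair counts for each serotype, and reserve the claim of breadth for antibodies shown to bind several capsules.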